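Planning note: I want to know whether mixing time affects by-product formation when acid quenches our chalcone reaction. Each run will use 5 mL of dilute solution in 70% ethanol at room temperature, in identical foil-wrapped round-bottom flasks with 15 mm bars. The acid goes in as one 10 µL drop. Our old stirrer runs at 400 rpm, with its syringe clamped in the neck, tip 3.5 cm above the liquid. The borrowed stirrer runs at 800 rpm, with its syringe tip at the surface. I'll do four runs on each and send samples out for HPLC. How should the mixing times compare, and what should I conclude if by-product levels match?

If stirring alone controlled mixing, doubling the speed would roughly halve the blending time, although that scaling is loose in such a small flask. A fast acid-driven side reaction, however, responds to how long the acid stays concentrated where it enters, and your two setups deliver it differently.

A drop falling 3.5 cm arrives at about 0.8 m/s, whereas the tips of your bars move at about 0.3 m/s at 400 rpm and 0.6 m/s at 800 rpm. The falling drop, nearly 3 mm across, can drive a vortex through much of a pool only about a centimetre deep, stretching and diluting the acid as it goes. A drop released at the surface has no such impact and relies more on coalescence and stirring. Your slower stirrer therefore gets the more vigorous addition, which could shrink, cancel or reverse the intended difference. These speeds cannot tell you which.

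Other differences matter less. The foil deals with chalcone photoisomerization, the flasks and bars match, and one small drop should barely warm 5 mL. Surface tension and density differences will also move the acid, but there is no reason to assume they swamp the impact.

HPLC records only the final composition. Matching by-product levels could mean that the chemistry is insensitive to mixing, but you would get the same result if both setups diluted the acid at similar rates. Four replicates cannot separate those explanations, because every one repeats the same pairing of speed and height.

As planned, you cannot confidently rank the mixing times, and reading a match as no mixing effect carries a real risk of a false negative. Put the syringe tip at the surface for both speeds, and before sending samples, film a few indicator quenches in an unwrapped flask to confirm that the acid plume disperses at clearly different rates. A match would then support insensitivity over that range, within your run-to-run scatter.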